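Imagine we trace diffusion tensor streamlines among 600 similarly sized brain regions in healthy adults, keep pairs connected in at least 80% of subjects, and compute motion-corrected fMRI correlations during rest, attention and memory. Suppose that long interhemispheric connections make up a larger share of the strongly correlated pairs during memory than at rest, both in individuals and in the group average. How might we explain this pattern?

Let's start with what tensor tracking relies on: one dominant fibre direction per voxel. That holds in the middle of the corpus callosum but fails where lateral callosal fibres cross other tracts. Our 80% cutoff will therefore favour large, easily traced pathways and omit some long connections. Could that create the pattern? We use the same retained pairs in every state, so the cutoff can affect the absolute share and the effect size, but it cannot make their correlations change. Reversing the broader conclusion would require omitted connections to behave oppositely, and nothing here suggests that.

Residual motion can favour short-range correlations, and people often move more at rest. We can check that against displacement, but it would need to be substantial and consistent after correction to explain a pattern seen within individuals too.

The likeliest explanation is that memory increases coordinated activity between the hemispheres relative to other connected pairs, plausibly by jointly engaging bilateral frontal, parietal and sensory regions during encoding and retrieval. The anatomy stays fixed while more of its long interhemispheric links join the strongly correlated set. We can read this as state-dependent coupling across reliably traced pathways, arising through callosal communication, shared task drive or both.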